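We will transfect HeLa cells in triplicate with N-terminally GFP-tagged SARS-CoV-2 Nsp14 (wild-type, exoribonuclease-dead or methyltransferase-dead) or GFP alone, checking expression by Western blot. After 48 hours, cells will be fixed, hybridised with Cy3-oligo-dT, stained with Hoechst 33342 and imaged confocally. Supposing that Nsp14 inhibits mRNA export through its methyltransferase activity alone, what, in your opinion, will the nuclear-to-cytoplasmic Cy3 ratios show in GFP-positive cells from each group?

I read the oligo-dT signal as a map of bulk polyadenylated RNA. If export is blocked, that RNA accumulates in the nucleus while the cytoplasmic pool decays, so the nuclear-to-cytoplasmic ratio rises. Forty-eight hours should be ample for this.

Could the GFP tag distort the result? It adds about 27 kDa at the end of Nsp14 that binds Nsp10 and carries the exoribonuclease domain. To change my prediction, it would have to disable the C-terminal methyltransferase or create an export block of its own. Neither seems likely, since the methyltransferase works without Nsp10 and all three variants carry the same tag. GFP alone controls for the fluorescent protein, and a normal ratio with the methyltransferase-dead fusion would argue against a nonspecific fusion effect.

I also wonder whether the mutations separate the activities cleanly, because the two domains are structurally coupled. Disrupting a zinc finger could compromise both, but the usual exoribonuclease active-site substitutions retain methyltransferase activity. The Western blot should reveal any major loss of protein, bearing in mind that active Nsp14 may suppress its own expression.

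I therefore expect GFP-positive cells expressing wild-type or exoribonuclease-dead Nsp14 to show clearly and similarly raised nuclear-to-cytoplasmic Cy3 ratios, with brighter nuclei and dimmer cytoplasm. Cells expressing methyltransferase-dead Nsp14 should have ratios close to those with GFP alone, retaining the normal nuclear speckles and substantial cytoplasmic signal.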